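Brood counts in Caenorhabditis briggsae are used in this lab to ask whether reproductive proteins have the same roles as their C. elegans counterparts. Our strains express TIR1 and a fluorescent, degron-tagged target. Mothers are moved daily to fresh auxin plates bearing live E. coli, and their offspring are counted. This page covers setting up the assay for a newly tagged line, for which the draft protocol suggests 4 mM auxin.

1. Plan a small brood assay on both natural auxin (IAA) and potassium naphthaleneacetate (K-NAA), each with untagged mothers and solvent controls. This matters most because, in C. elegans, the two can give different phenotypes and neither is reliably better. A negative on one could be mistaken for a species difference.

2. Read the bottle carefully. Free-acid NAA in ethanol is no dependable cure for IAA's poor lawns at 4 mM, since both support less growth than K-NAA in water. Underfed mothers can produce fewer offspring regardless of the target.

3. Dissolve K-NAA in water to 250 mM and refrigerate it at 4°C. Once the agar cools to about 50°C, add 4 mL per liter for 1 mM or 16 mL for 4 mM. No ethanol is added, so ordinary plates are its control.

4. Match the IAA control at every dose. Multiply the stock's ethanol percentage by the final auxin concentration and divide by the stock concentration. Reaching 4 mM from 250 mM in absolute ethanol gives 1.6%, far above a routine 0.25% control.

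5. Seed plain, ethanol-only, auxin and K-NAA-plus-ethanol plates alike, and examine them before use. The last condition helps separate solvent from chemical form. The lawn evidence is thin and may not extend to lower doses or other bacteria. If growth is uneven, reduce the dose or give equal portions of concentrated food.

6. Try 1 mM first, imaging at 0, 30, 60 and 120 minutes, because C. elegans timing may not transfer. Divide background-subtracted signal in the target cells by the untreated mean, avoiding the autofluorescent gut. Increase the dose only if too much protein remains.

7. Image untreated animals with and without TIR1, since the receptor alone can remove a substantial share of some targets.

8. Run the pilot and report broods separately by compound, solvent and dose, so that species are compared under the same conditions.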